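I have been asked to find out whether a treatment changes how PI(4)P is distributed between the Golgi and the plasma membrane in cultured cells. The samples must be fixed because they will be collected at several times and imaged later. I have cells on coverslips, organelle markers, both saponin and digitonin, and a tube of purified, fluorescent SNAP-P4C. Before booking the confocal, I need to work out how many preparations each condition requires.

My first thought is two, with digitonin for the Golgi and saponin for the plasma membrane. But that rule comes from anti-PI(4)P antibodies. Recombinant P4C, applied in cold saponin after warm fixation, labels the plasma membrane, Golgi and endosomes together. Splitting the coverslips would throw away the comparison within each cell, so I need one preparation, with markers for all three compartments.

Nobody has established why the reagents differ, so I will follow the whole recipe.

1. I will add 4% paraformaldehyde with 0.2% glutaraldehyde in PBS, prewarmed to 37°C, and leave it for 20 minutes at room temperature.
2. I will rinse twice and quench for 20 minutes in PBS with 50 mM ammonium chloride.
3. On ice, I will wash with cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2).
4. I will block, permeabilize and stain together for 45–60 minutes on ice, in buffer containing 5% BSA, 0.5% saponin and 500 nM probe.
5. I will wash three times in cold buffer.
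6. I will post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

For each cell, I will use marker-defined masks to calculate (mean Golgi intensity − background) / (mean plasma membrane intensity − background). This is only a relative index, since the pools may not be detected equally well.

The evidence is mostly qualitative and from HeLa cells, so I should confirm that my index responds to inhibitors, each given separately at 100 nM for 30 minutes. GSK-A1 should mainly lower plasma membrane signal, PI4KIIIβ-IN-10 Golgi signal, and PI-273 endosomal and some Golgi signal. To check preservation, I will image cells weakly expressing GFP-P4C live and again after staining. Strong expression would occupy the lipid and could block my probe.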